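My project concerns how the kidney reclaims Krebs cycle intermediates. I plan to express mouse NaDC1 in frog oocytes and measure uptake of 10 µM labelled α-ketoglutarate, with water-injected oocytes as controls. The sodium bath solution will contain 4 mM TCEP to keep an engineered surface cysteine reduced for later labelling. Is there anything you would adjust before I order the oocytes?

I would take TCEP out of the uptake bath, or your expressing oocytes might look like the water-injected ones. NaDC1 recognises dicarboxylates, and TCEP offers three carboxylates on arms flexible enough that size may not exclude it. Reduce the cysteine beforehand, wash well and then add substrate. Inhibition of NaDC1 is only an inference from a bacterial relative, so check it by comparing uptake in 0, 0.5 and 4 mM TCEP with uptake in 4 mM β-mercaptoethanol, at equal pH and sodium. Retain a reductant only at a level that leaves the rate intact.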